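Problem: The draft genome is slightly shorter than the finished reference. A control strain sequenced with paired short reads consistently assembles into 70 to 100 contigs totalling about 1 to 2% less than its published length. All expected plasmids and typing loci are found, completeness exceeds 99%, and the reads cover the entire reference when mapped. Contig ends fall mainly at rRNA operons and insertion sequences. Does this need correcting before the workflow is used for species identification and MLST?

No, this is a normal short-read assembly, and it is suitable for species identification and MLST.

Repeats longer than the library insert, such as rRNA operons and insertion sequences, cannot be placed uniquely. The assembler breaks contigs there and collapses several copies into one, which accounts for the missing 1 to 2%. Full coverage of the reference confirms that the sequence is present in your reads. MLST uses single-copy genes, and identification by average nucleotide identity (ANI) is barely affected by collapsed repeats.

Record this as the control's baseline and set acceptance limits around it. Reasonable starting points are:

- Mean depth is at least 30 to 40x.
- Assembly length is within about 3% of the reference, with no more than about 150 contigs.
- Completeness stays around 99%, with contamination below 2 to 3%.
- ANI to the species type strain is at least 95 to 96%.
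- All MLST loci are full length and give the expected sequence type.

Investigate if the contig count jumps, the assembly grows noticeably or mixed alleles appear, as these suggest a poor library or contamination. Long reads are only worth adding if you later need closed genomes or the exact positions of repeats.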